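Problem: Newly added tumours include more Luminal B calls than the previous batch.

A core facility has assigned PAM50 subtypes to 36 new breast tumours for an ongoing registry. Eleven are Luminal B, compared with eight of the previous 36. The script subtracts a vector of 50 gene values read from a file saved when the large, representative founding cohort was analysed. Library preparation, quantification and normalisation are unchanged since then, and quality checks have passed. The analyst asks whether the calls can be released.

Many breast tumours correlate nearly as well with a second centroid as with their first, so small movements in the centring reference can change their labels. This causes trouble when each run estimates gene medians from a new random subset. About 5% of calls can then differ, and the remedy is to recentre on the equally weighted average of subtype means from the whole cohort.

Here, however, the reference comes from a saved file. Nothing is being drawn at random, both batches were centred on identical values, and the processing still matches that of the founding cohort. A tumour will receive the same call on every run, whichever samples accompany it. A difference of three cases between batches this small is well within ordinary variation among patients.

Proceed as usual. Subtract the stored vector from the log2 values, take the centroid with the highest Spearman correlation and release the calls, noting any with a close runner-up. Record the reference file's version. There is no reason to build a new reference from these 36 tumours.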